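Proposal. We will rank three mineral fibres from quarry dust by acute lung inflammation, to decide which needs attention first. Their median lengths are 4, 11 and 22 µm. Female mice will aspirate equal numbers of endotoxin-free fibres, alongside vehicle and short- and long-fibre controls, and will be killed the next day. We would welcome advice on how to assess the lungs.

Review. Most readers would worry that equal masses deliver unequal fibre numbers, but you have already matched by number.

My concern is that the obvious assay, counting cells in lavage fluid, depends on how well a wash moves material. Wherever a strong response changes what a wash carries off, the strongest responder can score poorly. Clumping bacteria on seedling roots illustrate this: their thick films break away during rinsing, so counts from the roots underrate them.

In your mice the uncounted material would be what stays in the organ. The 22 µm fibre may produce aggregates and congested regions that return few cells, although that mechanism is unproven. You could then give the most harmful dust the lowest priority.

Lavage granulocyte counts can miss enough of the acute response to long mineral fibres to reverse their ranking. Please assign separate lavage and histology mice in every group, with identical doses and timing. Instil the unlavaged lungs with 10% formalin, section every lobe, and score coded slides for infiltrates, early granulomas and interstitial thickening. Distrust the lavage order if the long-fibre control registers only in tissue. Rank on both measures, and describe a fibre as weakly inflammatory only when both are low.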